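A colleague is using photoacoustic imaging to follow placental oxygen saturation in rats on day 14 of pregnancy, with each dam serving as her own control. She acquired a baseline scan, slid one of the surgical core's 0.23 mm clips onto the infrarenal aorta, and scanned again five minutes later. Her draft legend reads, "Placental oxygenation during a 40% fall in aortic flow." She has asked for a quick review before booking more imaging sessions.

Scans taken minutes after placing that clip capture a nearly occluded aorta, with distal flow down by around 85%. The 40% customarily attached to this surgery does not apply to immediate aortic flow, so her legend should say "severe restriction." To image the intended condition, she should try a gap near 0.43 mm. That size is only a starting estimate. In pilot dams, she should record with a transit-time probe below the clip, compute 100 × (1 − flow after / flow before), and adjust the gap gradually until she obtains 35–40%.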